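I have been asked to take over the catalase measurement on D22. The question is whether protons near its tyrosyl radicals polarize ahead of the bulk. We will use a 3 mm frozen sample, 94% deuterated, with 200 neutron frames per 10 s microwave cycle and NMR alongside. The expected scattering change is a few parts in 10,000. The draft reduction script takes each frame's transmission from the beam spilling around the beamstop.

Can that spill really measure transmission? I should expect ΔT/T ≈ 0.1ΔP, with ΔP from NMR. Spots can swing tens of times more, approaching one part in a thousand, because this crossed-wire detector adds its own modulation. The script would stamp that onto every Q. I'll disable that step and minimize the spill.

Removing the cycle mean won't finish the job, since the modulation repeats with the frames. It also likely travels along the wires into the low-Q region I need.

So I need a blank sharing the microwave cycle, trigger, frames, geometry and beamstop, with similar statistics. Dilute catalase would cost some signal, so I'll try matched solvent and verify that its spots oscillate the same way.

With both on one scale, I'll subtract their cycle means to get Z, then compute C = (2/200)ΣZ cos(2πk/200) and S = (2/200)ΣZ sin(2πk/200) over frames k. Assuming the detector holds steady, I can subtract the blank's coefficients at each Q.

That is workable, though not established as better than fitting the background. I'll judge early polarization from the corrected coefficients.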